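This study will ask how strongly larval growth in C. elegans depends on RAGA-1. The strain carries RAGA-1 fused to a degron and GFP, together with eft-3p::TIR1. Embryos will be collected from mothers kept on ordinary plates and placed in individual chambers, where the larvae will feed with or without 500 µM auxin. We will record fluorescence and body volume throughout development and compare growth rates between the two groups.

Choice of driver. The driver needs special care when auxin is given to mothers in order to deplete their offspring. In that design, sun-1p::TIR1 lowers hatchling RPS-26, while a gld-1p line leaves it unchanged. Here the larvae receive the auxin themselves, and their own somatic growth is the outcome. Depletion does not have to pass between generations, so standard eft-3p::TIR1 with 500 µM auxin is appropriate.

Procedure and analysis.

1. We will assign embryos from the same pool of well-fed mothers at random to auxin or solvent-only chambers. Both groups will be the same strain, so that any effect of the tag or the TIR1 transgene is shared.
2. Food, temperature and imaging settings will be matched, and both conditions will be included in every run. The experiment will be repeated on separate days.
3. Each animal will be imaged every 10 minutes, and its volume will be estimated from its outline. Hatching and molts will be marked for each individual.
4. As a routine check on depletion, we will compare background-corrected somatic GFP per pixel between groups at matched stages. If the signal is too faint to quantify, we will assess the tagged protein by immunoblot. If it does not fall, we will check the auxin and the degron.
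5. Growth rate will be the slope of log volume against time within each larval stage, leaving out the pauses around molts. Comparing by stage avoids confusing delayed development with a different rate at the same stage.
6. Animals that escape or cannot be outlined will be excluded by rules fixed in advance, and exclusions will be reported for each group.
7. We will estimate the treated-to-control growth ratio for each stage, with a confidence interval that accounts for variation between days.

The result will be reported as the effect of somatic RAGA-1 depletion on the treated animal. We will proceed with the existing eft-3p strain.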